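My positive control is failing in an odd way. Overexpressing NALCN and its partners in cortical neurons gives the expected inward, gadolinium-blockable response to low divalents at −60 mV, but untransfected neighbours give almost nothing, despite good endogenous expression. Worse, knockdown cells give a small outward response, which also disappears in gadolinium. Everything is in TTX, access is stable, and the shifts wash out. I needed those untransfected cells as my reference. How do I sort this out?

My best bet is two opposing responses: in cortical neurons, low divalents can activate inward NALCN current plus a voltage-dependent outward current. They cancel near −60 mV in untransfected cells, and knockdown unmasks the second. Gadolinium is nonselective enough to block both.

1. Compare groups at −100 mV, where the outward current should be minimal. From −70 mV, apply 50 ms steps from −100 to −50 mV without leak subtraction. Take low minus normal divalents, then subtract the same difference in 10 µM gadolinium. Check that current divided by voltage plateaus at the most negative steps, and that knockdown reduces it.
2. For −60 mV, multiply the −100 mV value by 0.6, assuming reversal at zero. This could err either way, since other currents may contribute and NALCN may lose conductance with hyperpolarization.
3. If contamination persists, run baseline-subtracted ramps from −100 to +20 mV in knockdown cells, since the outward current's identity is unknown. If its reversal suggests potassium, try caesium internal with TEA. For chloride, set its reversal at your test potential. For a closing cation leak (decreased conductance reversing near zero), lower calcium alone, keeping magnesium constant.
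4. Repeat at −60 mV in NMDG, using a KCl agar bridge. Untransfected cells should turn outward if the opposing current is sodium independent.

If separation fails, use scrambled control minus knockdown as your endogenous reference.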